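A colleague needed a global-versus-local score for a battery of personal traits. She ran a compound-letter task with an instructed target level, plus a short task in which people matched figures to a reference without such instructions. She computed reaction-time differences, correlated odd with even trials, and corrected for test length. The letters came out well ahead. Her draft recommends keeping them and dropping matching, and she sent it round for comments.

Agreement within a sitting reflects both lasting traits and whatever state a person is in that day, and these tasks appear to mix the two very differently. Instructed-level bias can look excellent internally and still retest at just 0.3-0.4, even with many more trials. Undirected matching bias can retest near 0.7, including its reaction-time version. Her recommendation may therefore be backwards.

Nor does the corrected matching figure establish an upper limit. Each half rests on a handful of responses per level, and correcting for length leaves the estimate very uncertain.

She should repeat both tasks after a week. For each session, she should convert the split-half h to R = 2h/(1+h), then divide the retest correlation by √(R₁R₂) to estimate stability, resampling participants for intervals. Strong halves with weak retest suggest state effects. Weak halves with equal or better retest suggest a trait that needs more trials.

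Meanwhile, I would favor matching. Its reaction-time advantage has little evidence behind it so far, and her second session will show whether it holds for her design.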